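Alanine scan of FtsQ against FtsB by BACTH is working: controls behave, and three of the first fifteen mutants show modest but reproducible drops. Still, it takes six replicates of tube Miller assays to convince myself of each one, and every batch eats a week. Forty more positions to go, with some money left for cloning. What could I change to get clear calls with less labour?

Move to a kinetic beta-galactosidase assay in 96-well plates. Forty mutants with four colonies each fit on two plates with controls, and slopes are usually more precise than single endpoints.

1. Standardize growth. Pick fresh cotransformants into deep-well blocks and grow overnight at 30 °C with your usual IPTG. Put wild type and a negative control on every plate.
2. Permeabilize with chloroform and SDS in polypropylene, transfer to a clear plate, add ONPG and read at 420 nm every minute for 30 minutes. Express slope per OD600 as a percentage of wild type.
3. Widen the differences. Test your three hits at 0, 0.05 and 0.5 mM IPTG, since high expression can mask weaker binding.
4. Spend the cloning money on a sensitized background. Single alanines often barely dent an extensive interface, but can have large effects once it is weakened. Try a few FtsB substitutions in its C-terminal FtsQ-binding region and choose one retaining about half the signal. That one plasmid pairs with your whole FtsQ series.

Pilot this with the three hits and two neutral mutants, then screen once and retest only the hits, adding wild-type FtsB and an immunoblot. If drops remain small, try charge substitutions at exposed positions, using the FtsQ-FtsB crystal structure to prioritize them. You could also express just the two tagged periplasmic domains in the cytoplasm, without anchors or signal peptides, since membrane crowding or native partners may prop up the full-length signal. This can expose self-interaction defects but may not carry over to your pair, so first check that wild type is strongly positive and your three hits separate better.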